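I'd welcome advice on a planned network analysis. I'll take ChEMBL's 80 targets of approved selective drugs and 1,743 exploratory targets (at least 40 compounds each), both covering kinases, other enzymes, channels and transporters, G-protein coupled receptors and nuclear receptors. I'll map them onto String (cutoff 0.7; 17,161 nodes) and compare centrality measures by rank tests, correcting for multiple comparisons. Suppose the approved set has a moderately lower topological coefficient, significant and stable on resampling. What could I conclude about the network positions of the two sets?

The topological coefficient measures how much a protein's neighbours overlap with those of other proteins. For each node sharing at least one neighbour with it, you count the shared neighbours, adding one for a direct link, then average and divide by the protein's degree. A low value means that its partners are less extensively shared, as happens when they lie in different parts of the network. It also tends to fall as degree rises, so it is best read alongside your degree results.

The main thing I would weigh is research attention, because String gives well-studied proteins more edges. That would be serious if you were comparing drug targets with the whole proteome. Here, every exploratory target has at least 40 compounds, so both sets are substantially studied, and they span the same broad protein families. Some imbalance may remain, which matters for explaining why the sets differ, but it would not undo a description of where they sit in this network. The unequal group sizes are no problem for rank tests, and your correction and resampling make chance or a few unusual targets unlikely explanations.

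You could conclude that, in String at a 0.7 cutoff, targets of approved selective drugs tend to occupy positions with less neighbourhood overlap than exploratory targets do. This is a moderate, group-level association between overlapping distributions, and you can report it as such, with its effect size.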